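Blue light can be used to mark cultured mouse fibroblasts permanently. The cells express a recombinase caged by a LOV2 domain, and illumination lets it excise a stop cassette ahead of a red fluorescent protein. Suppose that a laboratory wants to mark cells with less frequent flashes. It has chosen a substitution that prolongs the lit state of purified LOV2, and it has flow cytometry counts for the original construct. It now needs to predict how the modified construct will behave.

Expect more red cells in unlit dishes. Substitutions that slow or hasten recovery often damage the switch, possibly because the same residues stabilize the dark fold. Since excision is permanent, even weak leak accumulates from the moment the enzyme is expressed. The original construct's background therefore cannot stand in for the mutant's.

Build several candidates, and grow each beside the parent, lit and unlit, for equal times at one temperature. Measure the ceiling, which is the highest attainable conversion. Report the dark fraction by itself, and calculate induction as (light − dark)/(ceiling − dark). Reject anything leaky or unresponsive.

Test the survivors with pulse periods of 10 and 60 seconds, lit for 10–50% of the time. A useful slow variant should gain most over the parent when dark gaps are long. Choose the flash interval from these measurements, because deactivation may change far less in the fusion than in purified LOV2.

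The evidence for leak is narrow, and laboratories report mixed results, so let your unlit dishes decide whether it applies.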